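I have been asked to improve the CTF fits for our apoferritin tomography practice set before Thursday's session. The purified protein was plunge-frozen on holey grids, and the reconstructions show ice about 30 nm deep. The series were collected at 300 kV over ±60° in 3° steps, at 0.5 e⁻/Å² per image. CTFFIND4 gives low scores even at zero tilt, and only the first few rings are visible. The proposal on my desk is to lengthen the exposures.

Is there any reason why more electrons would fail to help? There would be on FIB-milled lamellae. For those, going from about 1 to 9 e⁻/Å² tends to lift the confidence score while the fitted resolution at zero tilt hardly moves. That limit follows local thickness, probably because a deep slab contains a spread of defocus values that blurs the outer rings, and the thing to try is thinner milling.

My specimen, though, is a 30 nm film. The defocus difference from top to bottom is far too small to erase rings at the low frequencies where mine disappear. Meanwhile, the exposure really is tiny. There are 120/3 + 1 = 41 images, so the whole series received only about 20 e⁻/Å². Shot noise is the sensible explanation, and there is plenty of dose left to spend.

I will go ahead with the proposal, keeping the 3° steps and raising each image to 3 e⁻/Å², for 123 e⁻/Å² in total. After the first series, I will refit the untilted image and check that the model follows the rings further out.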